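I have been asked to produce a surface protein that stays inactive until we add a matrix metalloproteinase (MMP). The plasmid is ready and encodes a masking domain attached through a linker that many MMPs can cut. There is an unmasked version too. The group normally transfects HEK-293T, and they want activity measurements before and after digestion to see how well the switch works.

My undigested sample is only a baseline if the linker survives culture. HEK-293T makes MMP-2, -11, -15, -16 and -17, so the protein could be almost fully on before I add anything. Marimastat is tempting, but I should expect some activity to persist under it. For complete masking, I want cells with all five genes deleted.

If I cannot obtain them, I will electroporate Cas9 with three guides per gene, sort single cells and sequence every locus, allowing at least several weeks. The clone must make unmasked protein as well as its parent does, and any readout cells need the deletions too.

The evidence is narrow and other labs' results are mixed, so I will first test a length-matched linker cut by 3C, a protease these cells lack. If only the MMP version is active untreated, I suspect the host. If both are, the mask needs work.

In the knockout, expression-normalized leak, (undigested − mock)/(unmasked − mock), should match the 3C version, and digestion should restore roughly full activity.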